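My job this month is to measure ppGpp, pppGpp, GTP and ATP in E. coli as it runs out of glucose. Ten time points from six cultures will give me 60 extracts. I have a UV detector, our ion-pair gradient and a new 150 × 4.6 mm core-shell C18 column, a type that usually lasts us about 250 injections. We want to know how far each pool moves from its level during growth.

Most people would calibrate once and queue everything, since the batch fits well within the column's life. But ppGpp can split into sharp and flat components after 30–50 injections, and integrating only the sharp one would lose an unknown amount. Divalent metals are the likely cause, although that is inferred from EDTA restoring the peak.

My priority is therefore a wash every 20–25 injections, treating the interval and volumes as starting points:

1. I confirm that the column tolerates pH 8.
2. I rinse with 20 mL of 5% acetonitrile.
3. I flush with 20–30 mL of 50 mM EDTA, pH 8.0, since ordinary solvents remove metals poorly.
4. I promptly rinse with 30 mL of 5% acetonitrile so that EDTA cannot precipitate in stronger solvent.
5. I do our organic wash and reload the ion-pair reagent until retention settles.

Onset may differ on our system, so I will log a ppGpp standard's area, width and symmetry now and every ten injections. Good ATP and GTP peaks cannot vouch for it. Early distortion means washing sooner, and distortion that survives EDTA means checking for damage.

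Even then, basal ppGpp and pppGpp may be invisible, so I will test extracts spiked at expected levels. If those fail, ATP and GTP stay on C18 while the other two move to strong anion exchange. That takes a 5 µm, 150 × 4.6 mm column, run isocratically in 0.36 M ammonium phosphate, pH 3.4, with 2.5% acetonitrile, at 1.5 mL/min and 252 nm. I will need about five OD600 units for basal ppGpp, plus identifying spikes every 10–20 runs as retention shortens.

I will harvest by rapid filtration into cold acetic acid, because centrifuging depletes ATP. Finally, I will spike frozen samples before extraction, calculate recovery as (spiked area − unspiked area) / pure standard area, and divide each nucleotide's result by its own recovery. I could lose about half the ppGpp.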